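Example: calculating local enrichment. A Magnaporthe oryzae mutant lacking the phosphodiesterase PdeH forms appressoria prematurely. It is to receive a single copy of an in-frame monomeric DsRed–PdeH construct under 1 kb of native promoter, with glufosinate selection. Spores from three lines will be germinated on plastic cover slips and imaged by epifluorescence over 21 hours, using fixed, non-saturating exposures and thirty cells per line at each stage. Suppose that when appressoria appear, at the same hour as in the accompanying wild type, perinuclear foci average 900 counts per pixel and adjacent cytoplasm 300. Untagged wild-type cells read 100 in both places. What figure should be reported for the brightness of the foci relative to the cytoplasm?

Each pixel records DsRed fluorescence on top of cellular autofluorescence and camera offset. With fixed, non-saturating exposures these contributions add, so the untagged reading must be subtracted from both regions before taking a ratio.

A tag can disable an enzyme, which would make its distribution less informative. Here, however, the fusion is the only source of PdeH, and an inactive version would leave the mutant forming appressoria early. They appear on the wild-type schedule, so the fusion is doing its job at the stage being measured.

The corrected signal in the foci is 900 − 100 = 800 counts per pixel, and that in the cytoplasm is 300 − 100 = 200. The ratio is therefore 800/200 = 4. Dividing the raw readings would give 3, understating the contrast because background makes up more of the dimmer region.

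Report that the perinuclear foci are **four times as bright as the adjacent cytoplasm** after background subtraction, together with the spread across the three lines.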